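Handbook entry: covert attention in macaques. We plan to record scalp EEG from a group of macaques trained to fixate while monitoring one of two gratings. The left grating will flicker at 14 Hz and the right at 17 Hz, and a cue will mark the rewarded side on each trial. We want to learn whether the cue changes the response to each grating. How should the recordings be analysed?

Test attended against unattended trials over the entire scalp, because taking the strongest electrodes assumes that attention acts there, even if you pool conditions to choose them. In human scalp current density, with steady lower-field flicker at 10 Hz left and 12 Hz right, responses peak contralaterally while attention boosts them ipsilaterally. In macaques, treat such displacement as a risk to check.

1. For each animal and frequency, map attended-minus-unattended evoked power and inter-trial coherence. Subtraction separates the cue's effect from the response itself.
2. Run a two-tailed cluster-based permutation test over all electrodes, which controls false positives without fixing a location. Use 1,000 permutations, or all possible ones if fewer. With very few animals, shuffle trial labels within each and draw conclusions per animal.
3. Plot attended, unattended and difference maps together, so that any displacement is visible.
4. Compare the difference at the pooled peak and its mirror sites, including neighbouring frequency bins to expose background changes. If the mirror difference is reliably larger, confined to the tag and present in coherence, report that the peak underestimates the effect.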